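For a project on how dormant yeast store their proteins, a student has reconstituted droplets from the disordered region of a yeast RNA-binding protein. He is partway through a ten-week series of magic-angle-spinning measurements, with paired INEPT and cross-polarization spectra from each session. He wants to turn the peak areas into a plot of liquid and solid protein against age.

Divide each INEPT area by exp(−tH/T2H − tC/T2C), remeasuring the proton and carbon transverse relaxation times at every age. Magnetization decays through two successive transfer periods, tH and tC, so their survival fractions multiply. Area is roughly proportional to that product times the mobile population, and division isolates the population.

Uncorrected INEPT can sharpen and grow despite accumulating solid, probably because quicker tumbling improves survival. Plot cross-polarization independently, as it may appear within hours and stop growing first. Labs disagree on how general this is, so check whether your relaxation times actually lengthen.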